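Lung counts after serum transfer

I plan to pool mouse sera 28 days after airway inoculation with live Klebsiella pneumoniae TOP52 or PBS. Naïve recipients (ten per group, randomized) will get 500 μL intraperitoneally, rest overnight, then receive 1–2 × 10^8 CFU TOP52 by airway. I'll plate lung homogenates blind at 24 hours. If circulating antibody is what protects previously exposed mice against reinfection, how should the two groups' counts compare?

Let's imagine that antibody really does protect, yet our two groups give the same counts, with the inoculum correct and the PBS-serum controls properly infected. Working backwards, the step those controls cannot see is delivery: did enough functional antibody reach the bacteria?

We can estimate that. A mouse has roughly 1 to 1.5 mL of plasma, so 500 μL of serum is a large transfer. IgG is absorbed from the peritoneum over hours and has a half-life of days, which makes an overnight wait suitable. Allowing for distribution into tissues, we might reach roughly a fifth to a third of the donors' circulating titre. Day 28 is a reasonable time for an established response, and the inflammation from this challenge will quickly let plasma proteins into the airspaces. Recipients supply their own complement and neutrophils.

For dilution to erase the effect, the donors would need to be only a few-fold above the minimum protective level. That is possible, but it would more likely reduce the benefit than abolish it. We have no particular reason to expect this generous dose to fail, and a binding titre on the pool and on recipient serum would readily confirm delivery.

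We might also ask whether 1–2 × 10^8 bacteria would swamp the antibody. It is a heavy challenge, so we should not expect sterile lungs. However, if circulating antibody protects exposed mice against that challenge by improving clearance, opsonisation should be operating well within 24 hours.

So, under your hypothesis, we expect clearly lower lung counts in recipients of immune serum than in recipients of PBS-donor serum, although the reduction may be smaller than in previously exposed mice themselves. Similar counts would weigh against circulating antibody being sufficient for early lung clearance, without excluding a contribution from local antibody or from antibody acting with immune cells.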